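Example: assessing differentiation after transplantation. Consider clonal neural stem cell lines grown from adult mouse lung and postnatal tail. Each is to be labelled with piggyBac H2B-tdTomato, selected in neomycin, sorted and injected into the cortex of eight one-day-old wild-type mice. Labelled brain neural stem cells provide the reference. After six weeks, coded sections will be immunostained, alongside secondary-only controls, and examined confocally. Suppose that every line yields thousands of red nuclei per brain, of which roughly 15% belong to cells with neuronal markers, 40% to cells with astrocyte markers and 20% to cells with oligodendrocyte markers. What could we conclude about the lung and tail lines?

Neonatal transplantation is an established test for neural stem cells from the brain. It relies on the cells surviving in cortex, responding to local signals and retaining a label that identifies their descendants. Lung and tail lines cannot be assumed to share these properties, but thousands of red nuclei at six weeks demonstrate survival and continued labelling. An integrated, chromatin-bound reporter works the same way whatever the tissue of origin, and silencing would hide donor cells without creating false ones.

Fusion is the main alternative to consider, because a grafted cell joining a host neuron or glial cell could produce a red nucleus in a marker-positive cell without differentiating. To explain these results, however, it would have to generate hundreds to thousands of hybrids per brain, across three lineages and with every line. Spontaneous fusion in the brain is generally rare, and these are clonal neural lines, so carried-over macrophages or muscle precursors are unlikely to supply a fusion-prone population. Occasional hybrids could not plausibly account for three quarters of the labelled cells.

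A second concern is assigning a nuclear label to the wrong cell when host processes wrap around it. Confocal imaging limits that error, while the secondary-only controls address background fluorescence. Some misassignment might shift the percentages, but it is unlikely to create whole classes comprising 15 to 40% of the graft.

The supported conclusion is that the lung and tail lines engraft, survive for six weeks and differentiate into cells with neuronal, astrocytic and oligodendroglial markers, in proportions similar to the brain reference. Because the lines are clonal, this supports multipotency of each founding cultured cell, rather than a mixture of separately committed precursors. Whether the neurons function in circuits, and what the original cells normally do in lung or tail, remain separate questions.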